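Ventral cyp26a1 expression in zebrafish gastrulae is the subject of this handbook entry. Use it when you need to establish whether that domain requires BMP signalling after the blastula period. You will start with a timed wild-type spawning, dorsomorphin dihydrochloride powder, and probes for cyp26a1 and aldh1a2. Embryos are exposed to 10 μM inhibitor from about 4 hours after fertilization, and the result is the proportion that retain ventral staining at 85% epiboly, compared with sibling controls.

The step that matters most is removing the chorions before the drug goes in. Dosing intact eggs is easier, but it reportedly gives far weaker dorsalization and could make a BMP-dependent domain look independent.

1. Dissolve the salt in water at 10 mM and freeze aliquots at −80°C, so that runs share a consistent stock.
2. Pour a thin coat of 1% agarose in E3 into each dish. Bare embryos tear on plastic, while thick agarose dilutes the drug.
3. **Dechorionate every group at about 3 hours in 0.5 mg/mL pronase.** Controls need identical handling. Stop when gentle swirling collapses the first chorions, because overdigestion harms embryos.
4. Rinse three times in E3 to clear the enzyme. Use a wide, fire-polished glass pipette, avoid air contact and keep spares, since the embryos are now delicate.
5. Between sphere and dome (4–4.3 hours), place about 30 embryos in 5 mL of E3 plus 5 μL of stock. Minimize carryover to preserve the dose. Controls get 5 μL of water.
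6. Grow them at 28°C in darkness to 85% epiboly, judging by morphology because developmental rates vary.
7. Fix overnight in 4% paraformaldehyde at 4°C, then wash and store in methanol until staining.
8. Score only ventral cyp26a1, since the margin and anterior neurectoderm also express it. Expect that domain to disappear and strong aldh1a2 staining to spread ventrally, although overall dorsalization is moderate.
9. Raise a few treated siblings. Elongation at early somite stages and tail defects at one day confirm drug activity.

After a weak result, confirm step 3 before increasing the dose, which invites off-target effects.

Only one laboratory's unquantified observation supports the chorion effect, and poor penetration is an untested explanation. It need not apply to the free base in DMSO or to other inhibitors. To check your formulation, compare intact and dechorionated clutchmates, each with drug or vehicle.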